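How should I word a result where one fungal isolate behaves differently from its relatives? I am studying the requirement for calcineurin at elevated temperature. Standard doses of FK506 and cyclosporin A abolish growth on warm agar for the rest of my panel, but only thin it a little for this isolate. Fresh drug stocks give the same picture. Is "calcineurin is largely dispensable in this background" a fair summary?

Write "this isolate tolerates both inhibitors." It may still need calcineurin badly. Each compound has to accumulate in the cell and find enough of its own binding protein, and one isolate can limit both. Fresh stocks and sensitive relatives do not exclude that. Unless off-target toxicity dominates, your effect is probably a minimum, and a deletion should be more severe.

To test dispensability, obtain two independent catalytic subunit deletions in this isolate and its comparators, preferably with native locus complementation. Read fivefold spot series after 48 hours at permissive and elevated temperatures, with and without drugs. Untreated mutant versus untreated parent gives dependence, once you allow for defects at the permissive temperature. Untreated mutant versus treated parent reveals what the drugs missed.

Even if this mutant outgrows the others on plates, hold off. Follow triplicate shaken liquid cultures at both temperatures for up to four days, because it may prove just as impaired as they are there.

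The pattern has had little genetic testing, so neither its size nor its cause can be assumed for your isolate.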